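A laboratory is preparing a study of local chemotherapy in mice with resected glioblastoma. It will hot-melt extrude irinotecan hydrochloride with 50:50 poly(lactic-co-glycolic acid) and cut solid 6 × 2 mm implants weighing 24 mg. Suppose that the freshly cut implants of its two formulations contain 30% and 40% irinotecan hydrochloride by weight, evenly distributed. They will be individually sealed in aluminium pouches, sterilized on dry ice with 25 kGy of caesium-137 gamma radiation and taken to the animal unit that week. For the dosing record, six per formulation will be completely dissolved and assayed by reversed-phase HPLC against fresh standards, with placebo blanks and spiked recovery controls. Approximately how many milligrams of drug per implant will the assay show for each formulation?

The drug content should be the implant mass multiplied by the loading, which gives 24 × 0.30 = 7.2 mg and 24 × 0.40 = 9.6 mg. These loadings describe the freshly cut implants, so any loss during extrusion is already counted.

Sterilization could lower the figures if the radiation destroyed much of the drug. However, 25 kGy deposits only 0.6 J in a 24 mg implant, with about 0.2 J absorbed by the drug itself. At a rough radiolytic yield of 0.1–1 µmol per joule, that alters 0.02–0.2 µmol of the 11–15 µmol present, or about 2% at most, which is comparable to ordinary assay variation. The cold, dry solid also restricts the movement of radicals formed in the polymer. Irradiation can shorten the polymer chains and affect release, but that will not change recovery from a completely dissolved implant, and a few days in sealed foil should cause negligible loss.

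The simple calculation holds. The assay should show approximately **7.2 mg of irinotecan hydrochloride per 30% implant and 9.6 mg per 40% implant**.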